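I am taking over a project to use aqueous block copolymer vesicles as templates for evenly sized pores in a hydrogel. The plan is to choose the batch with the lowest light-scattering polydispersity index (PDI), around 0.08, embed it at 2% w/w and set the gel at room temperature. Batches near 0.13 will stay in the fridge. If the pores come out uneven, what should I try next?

Before changing the gel, I should ask how I know that the input was even. It will have been chosen on one bulk reading, with nobody looking at individual objects. A bulk reading can hide whatever contributes little to it, and a process that copies every object will bring the hidden ones into view.

Small spheres add little scattered light, but each could leave a hole. Their faintness is probably one reason that a broad batch can have a low PDI. I could be blaming gelation for faithfully copying a poor template, with a better one sitting in the fridge. Chasing a still lower PDI might repeat the mistake.

My next step would be to reopen the choice, because 0.08 neither proves a narrow distribution nor reliably beats 0.13, and √PDI won't give me the width. I would examine every batch by transmission electron microscopy and reject mixed morphologies. The rest would go for small-angle X-ray scattering at about 1% w/w, covering the first radius minimum. After fitting radius and membrane thickness separately, with smearing accounted for, I would cast the same gel around the batch with the smallest relative radius spread, ideally near 15%.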